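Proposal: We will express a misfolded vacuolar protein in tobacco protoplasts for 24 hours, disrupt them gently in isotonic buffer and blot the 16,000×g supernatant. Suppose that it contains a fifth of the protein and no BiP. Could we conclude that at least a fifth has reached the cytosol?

Review: This argument rests on things separating together, which lets fellow travellers pass as members and inflates the total. Loose carotenoid, for instance, follows photosystems through purification and reads as built-in pigment until a further gradient removes it.

Your fellow travellers would be transport vesicles carrying protein that never crossed a membrane. I suspect they could supply some or all of that fifth, although protoplasts need their own check.

Write "at most a fifth was extracted as free protein". BiP mostly remains in the ER, so its absence doesn't exclude vesicles. Recentrifuge at 100,000×g for 30 minutes at 4°C, tracking a plant vesicle marker such as a p24 protein. Also expose both supernatants to trypsin with and without Triton X-100. Substrate that sediments and needs detergent for digestion should be scored as enclosed.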